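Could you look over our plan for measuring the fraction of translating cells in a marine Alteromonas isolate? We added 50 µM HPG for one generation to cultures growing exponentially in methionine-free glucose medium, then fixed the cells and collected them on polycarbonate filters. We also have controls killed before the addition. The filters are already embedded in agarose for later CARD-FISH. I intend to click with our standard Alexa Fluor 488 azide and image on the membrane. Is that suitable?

Yes, keep the filters and the reagent you have. Agarose background, membrane background and inefficient clicking cause undercounts when cells contain very little label, as with slow deep-ocean communities given nanomolar HPG. That is when clicking before embedding, using picolyl azide and transferring to glass pay off. Your cells were growing exponentially with micromolar HPG and no added methionine to compete with it, so they should stand far above the background.

Click wedges in fresh copper mixture with your standard azide, following the supplier's instructions and protecting them from light. Process killed controls alongside them. Wash thoroughly, carry out any hybridisation, counterstain with DAPI and mount the membranes as usual.

Choose an exposure that does not saturate the brightest cells, and hold it constant for samples and controls. It will probably be short. Set the threshold so that fewer than 2% of killed cells pass, and score at least 800 DAPI-stained cells per replicate. Report the percentage with a coincident HPG signal. Clear separation from the killed controls in your first images is all the confirmation you need.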